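Can a perfectly good stain give a wrong answer? Consider caveolae, small membrane pits that often sit beside pits coated with clathrin. A protein on the clathrin's edge overlaps the caveola in the image, and gets assigned to a structure it never joined.

Or consider bacteria growing under gentle flow. Loose cells settle on the chamber floor and stain along with the attached biofilm, flattering a strain that can hardly stick. Both measurements mistake being nearby for belonging.

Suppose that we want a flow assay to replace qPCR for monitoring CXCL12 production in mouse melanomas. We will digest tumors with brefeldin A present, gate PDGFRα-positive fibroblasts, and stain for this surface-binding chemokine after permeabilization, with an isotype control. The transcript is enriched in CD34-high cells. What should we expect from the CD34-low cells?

Chemokine from elsewhere corresponds to our settled bacteria, and the cytometer merges surface with cytoplasm as the microscope merges two pits. So expect more staining than production warrants. How much is a matter of observation: these CD34-low cells stain strongly, and mostly on the outside. Our assay would report capture as synthesis.

Opening a cell doesn't stop its surface from staining, brefeldin A removes nothing already bound, and an isotype cannot flag specific binding. Give every sample a companion aliquot, stained intact in the cold with the same antibody concentration. Subtract its background-corrected median from the corrected total to approximate internal protein. And keep the qPCR for each subset, since even internal chemokine may have been taken up.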